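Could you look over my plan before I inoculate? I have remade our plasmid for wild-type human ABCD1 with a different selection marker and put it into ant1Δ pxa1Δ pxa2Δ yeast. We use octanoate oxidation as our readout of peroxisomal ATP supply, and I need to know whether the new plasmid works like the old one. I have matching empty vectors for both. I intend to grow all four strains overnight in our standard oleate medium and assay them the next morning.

Go ahead with your oleate medium. It causes trouble when the transporter readily accepts oleoyl-CoA, as ABCD2 and ABCD3 do, because that substrate apparently competes with ATP. Both your plasmids encode ABCD1, which favours longer chains and remains easy to detect after oleate growth. Expect a working construct to give roughly three times the vector rate or more.

Give the strains at least 24 hours in the appropriate selective medium with 0.5% glucose, then move them to oleate overnight at 28°C. In the morning, wash them and adjust to an OD600 of 1 in 9 g/L NaCl without glucose. Dilute tenfold into saline with 50 mM MES at pH 6 and 10 µM [1-¹⁴C]octanoate.

After an hour in sealed vials at 28°C, add perchloric acid and let NaOH absorb the CO₂ overnight. Your rate is labelled CO₂ plus acid-soluble products, per hour per cell. Compare each plasmid with its own empty vector. If the gains agree across replicate cultures, you can start using the new plasmid.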